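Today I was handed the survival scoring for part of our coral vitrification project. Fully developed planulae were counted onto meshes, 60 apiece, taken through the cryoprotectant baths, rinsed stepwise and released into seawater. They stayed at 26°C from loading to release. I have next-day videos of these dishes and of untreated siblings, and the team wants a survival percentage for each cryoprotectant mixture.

Can I take each swimmer to be one larva? That becomes doubtful after vitrification and warming, when larvae can apparently crack into small, normal-looking swimmers and their volumes need checking against controls. These planulae stayed at 26°C throughout, so they never went through the cooling and warming behind that problem.

The ordinary calculation will do. I will count normally shaped larvae swimming forward, divide by 60 and multiply by 100, then report each mixture's survival next to the value for the untreated siblings.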